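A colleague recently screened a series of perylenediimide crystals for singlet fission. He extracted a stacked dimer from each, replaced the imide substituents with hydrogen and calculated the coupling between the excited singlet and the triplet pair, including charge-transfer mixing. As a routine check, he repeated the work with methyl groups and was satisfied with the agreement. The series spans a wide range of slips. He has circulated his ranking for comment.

The ranking is not yet supported, because the check cannot detect the relevant error. Where the long-axis slip is large, around 3 Å, and the short-axis slip is small, side-chain hydrogens can sit close to carbons bearing the neighbour's active orbitals. Neither hydrogen nor methyl reaches that far, so their agreement does not establish convergence. Restoring the chain can change the coupling by as much as a factor of about two while excitation energies barely move. The direction varies between packings, which rules out rescaling.

He should reopen the complete structures and identify those with chains over the partner's core. For these, he should rebuild the dimers with at least ethyl, including every contacting atom in its crystal orientation and leaving slips and spacing untouched. Each new coupling should be compared with the full substituent at one affordable level, with longer caps wherever they differ. That comparison matters because ethyl has only narrow computational support, and branched or aryl groups need their own tests.

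His values for contact-free packings can stand as approximations. The revised ranking should separate only crystals whose differences clearly exceed the truncation error.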